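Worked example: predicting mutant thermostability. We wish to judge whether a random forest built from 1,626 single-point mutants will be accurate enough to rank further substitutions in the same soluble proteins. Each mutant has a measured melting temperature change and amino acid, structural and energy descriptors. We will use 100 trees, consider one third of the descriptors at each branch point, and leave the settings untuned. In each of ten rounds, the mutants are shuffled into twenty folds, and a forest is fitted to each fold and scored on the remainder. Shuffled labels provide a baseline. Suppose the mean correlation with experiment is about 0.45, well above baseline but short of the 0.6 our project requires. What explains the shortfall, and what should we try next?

A correlation of 0.45 could suggest weak descriptors or noisy measurements, but it first needs tracing through the steps that produced it. The forest settings are unremarkable. One third of the descriptors per split is a standard regression choice, and 100 trees usually capture most of the benefit of averaging. Tuning might add a few hundredths, as a rough estimate, which is well short of the missing 0.15.

The splitting step does more than intended. Each forest is fitted to one fold and scored on the other nineteen, reversing ordinary cross-validation. It therefore learns from about 81 mutants and is tested on about 1,545. Eighty-one examples cannot cover the 380 possible substitution types, let alone their dependence on burial and protein context, and they support only shallow trees. Ten rounds merely estimate this small model's performance more precisely, while shuffled labels show only that it has learned something. A nineteenfold increase in training data could plausibly close the whole gap.

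Random shuffling also puts mutants from the same protein, and sometimes the same position, on both sides of a split. Sharing proteins is appropriate because the intended predictions concern those proteins. However, shared positions can flatter performance at untouched sites, and differences between protein averages can raise a pooled correlation without improving ranking within a protein. These effects are optimistic, so they cannot explain the shortfall.

The likeliest explanation is training on only 5% of the data. Rerun with the same settings, fitting on nineteen folds and predicting the remaining one, before changing descriptors or algorithms. The correlation should rise appreciably and may exceed 0.6, although only the rerun can establish that. Check within-protein ranking too, holding out whole positions if future substitutions will be at new sites.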